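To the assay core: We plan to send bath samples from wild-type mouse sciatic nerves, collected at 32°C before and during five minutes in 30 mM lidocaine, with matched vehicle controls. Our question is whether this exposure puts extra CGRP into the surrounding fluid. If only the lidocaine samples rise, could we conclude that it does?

Reply: Your readout pools every source of the peptide, and pooled outputs can hide a failed pathway behind a working one. Fly neurons, for example, can show normal axonal calcium while barely spiking, probably because slow depolarisations admit calcium instead.

In nerve, losing TRPA1 or TRPV1 removes over 90% of release at 10 mM, whereas at 30 mM channel-independent release, partly from internal calcium stores, hides the loss.

That route may well contribute to your samples, but it misleads only someone assigning release to a channel. You are asking whether CGRP comes out, and every route counts. Keep 30 mM, subtract each baseline and compare with vehicle. A clear rise would answer yes.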